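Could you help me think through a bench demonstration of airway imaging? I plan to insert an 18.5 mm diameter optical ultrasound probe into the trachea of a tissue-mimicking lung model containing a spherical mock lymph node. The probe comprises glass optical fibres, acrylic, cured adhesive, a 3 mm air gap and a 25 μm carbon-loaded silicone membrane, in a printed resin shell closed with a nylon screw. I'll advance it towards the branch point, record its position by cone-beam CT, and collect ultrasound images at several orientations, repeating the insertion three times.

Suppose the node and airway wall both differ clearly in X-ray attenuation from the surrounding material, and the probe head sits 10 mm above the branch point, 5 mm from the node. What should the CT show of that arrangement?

With the node only 5 mm away, streaks from the probe could matter, but severe streaking needs something strongly attenuating, usually metal. Acrylic, adhesive, resin and nylon attenuate roughly like soft tissue, and the glass fibres are too thin to cast much shadow. The air gap should appear dark, while the 25 μm membrane is below the scanner's resolution.

The CT should therefore show the probe body within the trachea, its head about 10 mm above the branch point and 5 mm from a clearly outlined spherical node, with the airway wall visible. You should be able to measure that position on all three insertions.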